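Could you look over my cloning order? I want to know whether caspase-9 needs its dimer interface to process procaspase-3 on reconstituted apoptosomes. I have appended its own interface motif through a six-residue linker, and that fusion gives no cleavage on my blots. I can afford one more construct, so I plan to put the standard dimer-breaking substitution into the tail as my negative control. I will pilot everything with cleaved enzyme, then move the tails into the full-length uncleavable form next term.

Spend that construct on a scrambled tail. Keep the linker and amino acid composition, and reorder the motif so that its key contacts fall out of register.

Your substitution breaks dimers when both partners carry it. In your fusion, the docking site remains intact and the tail is tied beside it, so even weak binding could abolish cleavage. You might then dismiss a specific block as a fusion artifact.

Be especially careful next term. A mutant tail can spare cleaved enzyme yet silence the uncleavable form. Stronger dimerization need not push the tail out, since whatever favors the partner may favor its mimic too.

For each form, blot replicate reactions containing equal concentrations of unfused, native-tail and scrambled-tail enzyme, using apoptosomes in your final buffer. A citrate assay cannot substitute for this. You want inhibition by the native tail and unfused-level cleavage with the scramble. Should the scramble inhibit, test another and a linker-only fusion, since experience with scrambles here is slim.

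Even a clean result implicates only the surface, which also binds Apaf-1.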